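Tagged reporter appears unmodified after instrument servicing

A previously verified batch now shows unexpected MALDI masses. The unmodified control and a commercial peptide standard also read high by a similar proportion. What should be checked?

Check the mass calibration first. A proportional shift that also affects a commercial standard points to the instrument, so your reporter is probably still modified.

Recalibrate with fresh standards that bracket your masses, spotted beside the sample in the same matrix and acquired in the same mode. Confirm that servicing didn't change the method or calibration file, then rerun all three samples.

Meanwhile, compare the reporter with the unmodified control in your existing spectra. Their separation should be almost unchanged, for example 18 Da per dehydration, which would confirm that the modification is intact.

If the error persists, check plate seating and the selected plate type, then try internal calibration. Send the standard's spectra to the service engineer if calibration won't hold, and use LC-MS for anything urgent.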